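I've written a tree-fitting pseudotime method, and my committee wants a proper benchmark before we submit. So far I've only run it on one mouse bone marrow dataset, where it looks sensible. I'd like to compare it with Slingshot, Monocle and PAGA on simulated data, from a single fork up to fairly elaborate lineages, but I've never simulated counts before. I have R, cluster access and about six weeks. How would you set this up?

I'd use dyntoy for quick simulations across topologies, then dyngen for a smaller, more realistic set, to check that rankings hold across simulators. Both generate counts with a known tree and cell positions, so you needn't write a simulator. Splatter's paths mode can estimate noise from your marrow data, but in larger trees its branches can fold back near earlier ones, creating shortcuts that penalize some methods more than others.

Start with 1, 2, 4 and 8 bifurcations, three noise levels and ten seeds, giving 120 datasets of about 2,000 genes. Keep roughly 200 cells per branch so that complexity isn't confounded with sampling, and add a linear control to catch invented branches. Check library sizes and zero fractions against your real data. With any simulator, roughly gauge overlap by how often nearest neighbours in normalized expression join branches sharing no branch point. Base the main comparison on levels where this is rare, and report the rest separately.

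Give Slingshot, Monocle 3 and PAGA the same root and, where possible, the same preprocessing, keeping more dimensions for larger trees. PAGA needs Python's Scanpy, plus diffusion pseudotime for ordering. Tune every method equally on separate seeds. The dyneval package scores ordering (geodesic correlation), branch assignment (F1) and topology (HIM). Also report runtime, memory and failures, and always match cells by ID.

Spend week one getting a single fork through everything, two weeks on cluster array jobs, one on two published datasets with known lineages, and two on analysis and writing. Start dyngen early because it is slow. Before fixing the design, read Saelens and colleagues' 2019 benchmark, which reviewers will probably expect you to follow.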